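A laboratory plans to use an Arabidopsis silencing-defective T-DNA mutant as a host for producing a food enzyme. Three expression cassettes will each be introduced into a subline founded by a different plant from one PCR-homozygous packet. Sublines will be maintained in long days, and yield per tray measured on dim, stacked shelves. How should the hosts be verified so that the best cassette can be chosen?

Notice that each design will be tested in its own branch of a pedigree. Passing a population through single individuals can turn unseen variation within it into fixed differences between branches. Whatever is later added to a branch then gets the credit or blame for its inheritance.

Yield per tray depends on host growth as well as on the cassette. A subline that grows poorly on dim shelves could therefore cause the best design to be discarded.

The economical choice would be to sequence one host and check the others by PCR. However, descendants of one homozygous stock can differ by a large rearrangement bordering the insertion, probably because the stock contains more than one version. They can give the same bands and look alike in long days. How commonly this happens is unknown, so each host needs direct examination.

Keep a record of the founders, and take long reads from every subline in the generation used to measure yield. Assemble the mutant locus for each. Divide windowed depth by the genome-wide median over several hundred kilobases on both sides: about 1 indicates no duplication, 1.5 a heterozygous one and 2 a homozygous one. If a variant turns up, locate its ends with split reads, screen individuals by breakpoint PCR, and rank the cassettes only in hosts of matching structure.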